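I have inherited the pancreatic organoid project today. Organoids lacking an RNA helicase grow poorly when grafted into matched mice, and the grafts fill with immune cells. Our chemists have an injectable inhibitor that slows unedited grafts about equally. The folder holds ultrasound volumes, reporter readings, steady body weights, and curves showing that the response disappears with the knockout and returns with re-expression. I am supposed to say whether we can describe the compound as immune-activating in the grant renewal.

These volumes come from two different kinds of exposure. The edit was made in a dish and touches only the graft, while the injection also reaches marrow, spleen and every leukocyte entering the tumor. Ultrasound could show the same small mass after an immune attack or after direct growth arrest with fewer immune cells present.

So what does the folder tell me? The reporter shows pathway inhibition, and the rescue suggests that the growth effect needs the helicase. Neither shows immune involvement, and a mouse can lose leukocytes without losing weight.

First I will ask the chemists what else the molecule hits. If it harms dividing cells, I must allow for infiltration falling. Acriflavine, which also inhibits topoisomerases, can cut tumor leukocytes by about half even though Ago2 deletion raises them. That precedent is narrow and labs disagree, so I need measurements from our grafts.

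The experiment that matters most is drug against vehicle, and knockout against wild type, in both immunocompetent and Rag2-deficient mice. For each pair I will calculate R as mean intervention volume divided by mean control volume, then test the intervention-by-host interaction on log volumes. If R climbs toward 1 without T and B cells, the benefit needs adaptive immunity. If it stays just as low, it does not, though innate cells might contribute.

I also need CD45+ cells per milligram, with subsets, around treatment day five, before size differences muddy the comparison, and again later. If counts drop, I will look at blood, spleen and treated knockout grafts. Losses there would point beyond the helicase in cancer cells, although they would not separate off-target toxicity from inhibition of the host's helicase.

I will call the compound a stand-in for deletion only if immune dependence and direction of infiltration both agree. Otherwise, the renewal will rest its mechanism on genetics and propose another inhibitor ahead of any checkpoint combination.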